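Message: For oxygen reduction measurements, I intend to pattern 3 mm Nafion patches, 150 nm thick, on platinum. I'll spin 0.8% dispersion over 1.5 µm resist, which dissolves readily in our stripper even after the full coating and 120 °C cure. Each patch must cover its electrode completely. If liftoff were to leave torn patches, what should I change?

Reply: Most people would suspect resist hardened by baking, but yours still dissolves after the cure. More telling is that a low barrier is being asked to divide a very dilute liquid. Such a barrier spends most of the drying period underneath, probably allowing an unbroken layer to form that can later be divided only by tearing.

Here, 150 nm at about 0.3% solids by volume implies 50 µm of dispersion against a 1.5 µm barrier. Rips could run into your patches, so that current from bare platinum gets credited to coated metal.

Change the resist to 15–20 µm AZ 4620. Experience is limited and the minimum height unknown, but roughly a hundred times the dry Nafion is a better supported start than ten. Use a 3–10 second spin at 750–1000 rpm and a 20 minute cure. On a trial piece, verify that this resist also strips, and check patch thickness and edges. Treat any remaining bridges by applying less Nafion into the same tall pattern.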